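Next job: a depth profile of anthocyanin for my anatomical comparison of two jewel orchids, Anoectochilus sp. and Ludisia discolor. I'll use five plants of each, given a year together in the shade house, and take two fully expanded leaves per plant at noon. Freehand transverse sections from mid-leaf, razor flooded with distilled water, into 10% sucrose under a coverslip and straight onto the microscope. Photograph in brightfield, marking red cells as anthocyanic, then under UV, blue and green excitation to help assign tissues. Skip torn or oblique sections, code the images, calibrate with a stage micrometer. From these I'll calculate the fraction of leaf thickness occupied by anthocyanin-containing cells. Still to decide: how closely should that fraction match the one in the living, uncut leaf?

Anthocyanins are water-soluble pigments held inside the vacuole, and they stay there as long as the tonoplast is intact. A fresh hand section involves no fixative, solvent or embedding, and one thick enough to include whole cells shows them alive with their pigment in place. Cells opened by the razor lose their contents into the water, where the pigment is too dilute to colour other layers. The sucrose, at roughly 0.3 M, limits swelling. It may shrink some protoplasts, but the walls that define each layer's thickness will move little in a few minutes.

Anthocyanin colour depends on pH, so could less acidic vacuoles hide a pigmented layer? That would require a whole layer to hold appreciable pigment yet show no tint. Leaf vacuoles are normally acidic, roughly pH 5 to 6, and self-association and copigmentation help keep accumulated anthocyanin coloured there. A somewhat higher pH would generally shift it towards purple, which is still visible. Intact cells also maintain their vacuolar pH during a brief stay in unbuffered sucrose, so whatever was red in the leaf will be red on the slide. There is no reason to expect this to move the boundaries being measured.

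The fraction should therefore closely match that of the living leaf in both species. The remaining error is mostly in placing the edges of the pigmented layers, roughly a few percent of leaf thickness. Slight obliquity stretches the pigmented and total depths together, so it largely cancels in the ratio.

I'll measure the red layers wall to wall in brightfield, divide their summed depth by total thickness along the same line, and average sections within leaves and leaves within plants. That gives five independent values per species, which can be read as the mid-leaf pigment distribution in life.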